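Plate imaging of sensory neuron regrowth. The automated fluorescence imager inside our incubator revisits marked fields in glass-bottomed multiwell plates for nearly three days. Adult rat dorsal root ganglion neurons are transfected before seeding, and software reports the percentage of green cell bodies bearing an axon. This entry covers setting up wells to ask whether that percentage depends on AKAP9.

Use fluorescently marked CRISPR knockout for these plates.

1. Nucleofect BFP-marked AKAP9 Cas9 before seeding, with non-targeting wells alongside. It works quickly enough to block initiation through 64 hours.
2. Keep the Golgi-displacing AKAP9 fragment for readouts at 24–36 hours. Longer expression harms viability even inside an incubator, and software counts dying cells as axonless.
3. Confirm AKAP9 loss by staining at 48 hours, because supporting data are sparse.
4. Calculate initiation among viable, initially axonless cells, and compare deaths between wells, so that toxicity cannot imitate inhibition.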